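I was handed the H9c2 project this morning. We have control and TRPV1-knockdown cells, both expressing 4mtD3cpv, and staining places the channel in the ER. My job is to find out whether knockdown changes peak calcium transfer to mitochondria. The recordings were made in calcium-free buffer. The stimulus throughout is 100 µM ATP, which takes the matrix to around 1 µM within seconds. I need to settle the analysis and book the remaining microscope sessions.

TRPV1 in the ER makes me wonder whether I have the right sensor. If I were opening that channel with resiniferatoxin, I would expect a trickle that SERCA partly takes back. The matrix might stay so close to 0.1 µM that 4mtD3cpv would show nothing, and I would want mito-R-GECO1.

But my stimulus is ATP. It opens IP₃ receptors, and the resulting peaks are about ten times the resting level. That suits a probe with a Kd around 0.6 µM. TRPV1 is only the knockdown target here, and I am not trying to detect its leak. A higher-affinity probe could approach saturation and squeeze together the very peaks I need to compare. The ratio also helps with differences in expression between the lines.

I will stay with 4mtD3cpv. I will subtract background in both channels, divide acceptor by donor emission, and take each cell's peak change from baseline. Then I will compare groups across independent cultures, reporting resting ratios alongside. The remaining sessions can use the same settings.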